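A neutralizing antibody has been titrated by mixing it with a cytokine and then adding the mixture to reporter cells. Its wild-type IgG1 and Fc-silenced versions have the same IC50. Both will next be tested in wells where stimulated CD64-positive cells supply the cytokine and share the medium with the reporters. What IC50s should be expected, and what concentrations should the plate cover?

Call the premixed IC50 B. It describes an antibody that binds before cytokine encounters any receptor.

Neighboring producers remove that head start, releasing fresh, locally concentrated cytokine for hours. Represent the added difficulty by P:

Silenced IC50 ≈ B × P.

P is roughly 10, with a planning range of 5-20.

Wild-type IgG1 faces the same difficulty, but anchors to CD64 and catches cytokine at its source, gaining a factor A:

Wild-type IC50 ≈ B × P/A.

Because A roughly cancels P, **expect wild type near B and silenced antibody near 10B**. Assuming P = 1 makes both predictions about tenfold too low. Stoichiometry also limits improvement: occupying half of a cytokine concentration C requires at least C/4 of bivalent IgG.

Start 100-fold above the highest expectation, at about 2,000B, and make twelve threefold dilutions. Fit four-parameter curves, confirm both plateaus, and report each IC50 divided by B.

This explanation is inferred, and the factors rest on one cytokine and producer line. Test anchoring by blocking CD64, which should push wild type toward the silenced value.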